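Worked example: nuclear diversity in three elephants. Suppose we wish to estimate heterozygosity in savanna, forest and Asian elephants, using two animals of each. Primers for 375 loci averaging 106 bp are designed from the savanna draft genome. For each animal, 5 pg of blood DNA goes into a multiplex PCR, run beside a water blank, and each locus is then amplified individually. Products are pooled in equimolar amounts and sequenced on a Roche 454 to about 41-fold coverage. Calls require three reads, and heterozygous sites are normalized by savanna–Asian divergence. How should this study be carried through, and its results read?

A heterozygote can be detected only if both alleles enter the first PCR. An elephant diploid genome weighs roughly 7 pg, so 5 pg supplies about 0.7 copies of each allele. With random sampling, each allele has about a 50% chance of being present. Roughly a quarter of loci will receive neither allele, half will receive only one, and a quarter will receive both. Among loci that amplify, about two thirds of true heterozygotes will therefore appear homozygous, even with perfect PCR.

The safeguards cannot see this loss. The water blank stays clean, while reamplification, equimolar pooling and 41-fold coverage provide plenty of reads from the same single molecule. Failed loci would be the main warning. Normalizing by savanna–Asian divergence does not help, because either allele reveals divergence, whereas heterozygosity requires both.

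Primer mismatches could also favour one allele, especially in forest and Asian elephants, but these close relatives should differ at only a minority of primer sites, making this a much smaller effect. Early polymerase errors from single templates can pass the three-read rule too, adding some false heterozygotes.

The input must be raised before proceeding. About 5–20 ng of blood DNA would supply hundreds to thousands of copies per allele. Duplicate multiplex reactions should give concordant genotypes with reasonably balanced alleles, after which normalized heterozygosity can be compared among the sampled animals. Data obtained from 5 pg would recover only about a third of true heterozygosity and should not be read as evidence of low diversity or as a reliable species ranking.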